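A rat trained to hold its snout in a hole until a signal sometimes pulls out early, then ducks back in. If impulsiveness is scored only when it goes all the way to the reward port, these frequent false starts vanish. A test that insists on the last step of an action misses whatever stops short.

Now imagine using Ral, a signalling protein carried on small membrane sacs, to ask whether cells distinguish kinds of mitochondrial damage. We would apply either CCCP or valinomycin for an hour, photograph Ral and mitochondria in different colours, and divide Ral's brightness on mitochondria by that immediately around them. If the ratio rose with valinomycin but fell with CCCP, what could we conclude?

It is tempting to say that one drug attracts Ral and the other repels it. But the mitochondrial outline is this experiment's reward port, and an approach earns no credit. As it happens, Ral tends to encircle mitochondria after valinomycin, but forms dots beside them after CCCP. The error is worse than with the rats, because those dots brighten the region used as background. Arrival can therefore read as departure.

Before interpreting the fall, trace both colours' brightness along lines across mitochondria under each drug. If the peaks sit apart, replace the ratio with a measure of nearness for all conditions. Damaged mitochondria also crowd near the nucleus, so check that the dots lie closer to them than dots scattered randomly through the same area.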